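The inhibitor PF-4708671 is meant to reveal what the kinase S6K1 does through catalysis. Yet it also increases the kinase's own phosphorylation, possibly draining a form that supports tubulin acetylation without catalysis. Falling acetylation therefore cannot prove that enzyme activity is needed.

Similarly, trimming the last residue from a protein's tail is used to test its binding to 14-3-3, which recognises phosphorylated sites. The trim also impairs phosphorylation, so assays in cells exaggerate the loss of affinity. Each tool changes two things, while its user credits one.

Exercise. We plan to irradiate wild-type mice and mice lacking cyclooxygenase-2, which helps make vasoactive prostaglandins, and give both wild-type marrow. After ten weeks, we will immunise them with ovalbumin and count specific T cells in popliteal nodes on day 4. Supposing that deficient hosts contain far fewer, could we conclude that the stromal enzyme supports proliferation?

Solution. Here again, one intervention can reach the readout by two routes, and their effects would be merged. Host deficiency with irradiation corresponds to the drug or trim, and proliferation is the intended target. The unmeasured route is recruitment from blood, whose failure would lower counts and overstate the enzyme's importance for division.

Limited evidence shows this for another vascular enzyme, inducible nitric oxide synthase. Irradiated deficient hosts can fail to trap lymphocytes and show reduced responses, whereas intact knockouts have normal swelling and larger responses. For cyclooxygenase-2, this is only a possibility.

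Before concluding anything, give each chimera type its own unimmunised controls, and do likewise for unirradiated mice of both genotypes. Compare the fold rise in total and bystander lymphocytes. If deficient hosts fail to swell while controls do, leave the stromal role unresolved. Converting counts to frequencies will not repair the comparison.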